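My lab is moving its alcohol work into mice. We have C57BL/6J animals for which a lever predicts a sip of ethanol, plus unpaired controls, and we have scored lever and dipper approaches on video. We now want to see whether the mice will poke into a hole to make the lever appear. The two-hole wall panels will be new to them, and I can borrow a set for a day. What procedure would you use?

First-session poke counts can miss the reinforcing effect of an ethanol cue. In rats, preference for the active hole may be visible only on some later days, and only in sign-trackers, the individuals drawn to the lever during conditioning. Borrow the panels for five days so that you can test on four.

That pattern comes from one laboratory and may not carry over to mice. Other laboratories, using food cues, commonly obtain the effect in a single session with no habituation described. Use this sequence to check the timing for your animals.

1. When conditioning ends, identify sign-trackers from the videos and list your intended comparisons.
2. A day later, swap the dipper for the panels. Any habituation should be short, given to all mice, and free of cue and reward. Try out durations, aiming for reduced but continuing poking, and balance the active side using those counts.
3. Start four daily ethanol-free tests the day after. As starting settings borrowed from rats, present the lever for 2.5 seconds for each of the first three active pokes, then switch to variable-ratio 2. Inactive pokes earn nothing. Continue for 30 minutes after the first active poke, or stop at 60 if there is none.
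4. Take active minus inactive pokes for each mouse and day, then subtract the unpaired mean from the paired mean.
5. Fit group, hole and day together, correct the planned comparisons for multiplicity, and include sign-trackers versus the other paired mice.
6. View each hole's counts over the whole series so that a short-lived preference is not overlooked. Record lever interactions too, though these establish only attraction.

If counts begin high and equal, then drop and diverge, do not conclude that novelty concealed the effect. That account is unproven, and gradual learning could also explain it. Brief habituation likewise gives no assurance that one test will suffice.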